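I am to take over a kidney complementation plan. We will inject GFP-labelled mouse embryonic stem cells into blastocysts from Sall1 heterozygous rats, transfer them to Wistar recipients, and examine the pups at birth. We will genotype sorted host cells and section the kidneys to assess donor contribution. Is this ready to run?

I notice that nothing is sampled between transfer and birth, so a temporary success would go unseen. Blood progenitors grown from dog stem cells can come and go before a customary harvest in just that way.

The corresponding danger would be rescued embryos dying before I count them. That happens with rat cells in Osr1-null mice, where the roughly 30–40% tail chimerism needed for kidneys is incompatible with survival beyond about E14.5. There I would collect at E13.5, judge kidney number against chimerism, and continue in organ culture.

My cells travel the other way, from mouse into rat. That deadline does not apply in this direction, and Sall1-null rats can reach birth with mouse-derived kidneys. I'll book the injections and examine the newborns as written.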